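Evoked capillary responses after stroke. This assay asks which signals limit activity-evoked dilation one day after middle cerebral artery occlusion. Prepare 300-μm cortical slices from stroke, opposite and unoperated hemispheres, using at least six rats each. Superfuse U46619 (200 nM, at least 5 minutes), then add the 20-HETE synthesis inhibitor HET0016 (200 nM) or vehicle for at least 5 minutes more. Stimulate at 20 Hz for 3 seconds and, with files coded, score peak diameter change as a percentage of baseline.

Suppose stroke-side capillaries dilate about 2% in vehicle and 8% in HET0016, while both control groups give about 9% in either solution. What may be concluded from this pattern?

I first wonder whether the drugs have moved the baseline, since the response is a percentage of it. Turning 2% into 8% through the denominator alone would require a fourfold smaller diameter, which is implausible. HET0016 should, if anything, widen a vessel constricted by 20-HETE, leaving less room to dilate and understating the rescue. The unchanged controls also argue against a general shift in available tone, and I can check stroke-side diameters in the existing recordings.

Next I consider what else U46619 does. It supplies tone through thromboxane receptors, whose signalling can also release arachidonic acid, the precursor of 20-HETE. An oxygen-rich bath could favour that synthesis too. But every slice gets the same treatment, and HET0016 does nothing in either control group. These conditions might influence the size of the effect, but its restriction to the stroke side still requires a difference in that tissue.

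Then there are the solvent, cutting and stimulation, any of which might be harder on injured tissue. These are matched between the stroke-side treatments, though, and dead pericytes or unexcitable neurons would hardly support an 8% dilation after minutes of inhibitor.

I conclude that, one day after stroke, evoked capillary dilation is impaired on the stroke side, and that HET0016-sensitive activity, most likely 20-HETE synthesis, accounts for most of the deficit in these slices, about six of the seven lost percentage points. The dilating machinery remains largely functional, and this pathway does not detectably limit control responses. The result does not identify which cells make the 20-HETE.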